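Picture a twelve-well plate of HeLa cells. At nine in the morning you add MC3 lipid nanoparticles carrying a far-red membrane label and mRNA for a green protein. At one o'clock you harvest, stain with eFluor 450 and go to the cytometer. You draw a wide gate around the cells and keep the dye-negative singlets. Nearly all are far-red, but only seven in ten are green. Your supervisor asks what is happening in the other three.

Most of you will say that the mRNA is stuck in endosomes, or needs more time. But first you must show that those cells are healthy. The particles themselves can injure cells, leaving them brightly labelled and almost silent, and eFluor 450 may catch only half. Propidium iodide and Annexin V catch essentially all of them.

So go back to scatter. Discard debris and doublets, and put treated beside untreated. Is there a second cloud, lower in forward scatter but at about the same side scatter? Give each cloud a gate. Now colour in your far-red, non-green events and see where they fall. That is back-gating, and it is the habit I want you to keep.

Next, confirm with unfixed cells. Add 5 µg/mL propidium iodide and titrated Annexin V in calcium-containing binding buffer. Wait 15–30 minutes at room temperature, protected from light, top up with buffer, and acquire with no wash. If you have run out of channels, use sister wells with unlabelled particles and a non-fluorescent cargo.

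Stained cells in the lower cloud are damaged or dying, and we do not know whether escape or translation fails in them. Unstained cells in the main cloud are your live cells, where your first explanations may still apply.

How much does this matter? Suppose a fraction d = 0.40 of singlets is damaged, and the dye removes e = 0.20 of singlets. Then (d − e)/(1 − e), a quarter of your supposed live gate, is damaged. If those cells make nothing, your 70% becomes about 93% among healthy cells.

Report both clouds, with frequency, uptake and expression, or you will hide the toxicity. Repeat at each dose and time with absolute counts, because dark cells can vanish without ever turning green. And since the dye's weakness is documented only in HeLa at 1:2,500, test your own staining on particle-treated cells. A heat-killed tube cannot settle it.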